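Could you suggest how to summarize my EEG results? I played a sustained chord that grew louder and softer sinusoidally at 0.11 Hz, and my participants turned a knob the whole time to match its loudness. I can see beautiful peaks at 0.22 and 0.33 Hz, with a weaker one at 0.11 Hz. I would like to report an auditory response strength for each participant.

Such spectra can arise because continuous rating adds harmonics while barely changing the fundamental, so summing your peaks could mostly measure the knob task.

Record the same chord without rating. In both conditions, first filter out the brief responses to each crescendo, whose repetition mimics an oscillation. Then score log power at 0.11 Hz minus the mean of its two neighboring bins. Include harmonics only if they survive without rating, using those runs' values. Evidence is limited, so compare the fundamental across conditions too. It may vanish after cleaning, in which case report no reliable response.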